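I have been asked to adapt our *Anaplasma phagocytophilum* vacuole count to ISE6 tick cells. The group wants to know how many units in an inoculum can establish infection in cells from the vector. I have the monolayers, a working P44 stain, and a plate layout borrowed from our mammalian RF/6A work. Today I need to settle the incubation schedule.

I cannot simply fix tomorrow, because release would erase first-round vacuoles and seed others. In RF/6A it begins around 18 h and cuts 26 h counts roughly fourfold. There, 105 µM chloramphenicol from 16 h holds vacuoles in place for counting at 24–26 h.

Those times are unverified in tick cells. I will first move hourly supernatants onto fresh cells to locate the start of release, then add the drug two hours ahead of it and maintain it until fixation. Before trusting any titer, I will check that vacuoles stay full, without single-bacterium clusters nearby.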